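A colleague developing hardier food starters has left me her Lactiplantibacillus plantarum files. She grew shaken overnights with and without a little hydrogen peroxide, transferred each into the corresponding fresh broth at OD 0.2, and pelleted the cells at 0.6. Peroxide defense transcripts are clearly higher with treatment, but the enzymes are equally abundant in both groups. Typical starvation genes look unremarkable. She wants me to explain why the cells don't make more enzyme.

Bacterial messages last minutes, while most enzymes last generations. A third of her biomass is inherited, so I need to know what each overnight contained. The untreated one could have generated its own peroxide and built stronger defenses than the treated one, which may have cleared its dose and relaxed. Her controls would then begin enzyme-rich, concealing real synthesis under treatment. Neither corresponding broths nor quiet starvation genes exclude this. It's only a hypothesis, so I'll assay both overnights and repeat from long-exponential precultures, watching for the protein difference to emerge.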